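A quantity defined as whatever was not removed will be too large whenever something else also escapes removal. Exercise physiologists often take fluid drunk minus urine as water retained. Yet poorly absorbed carbohydrate from a concentrated milk drink holds water in the bowel. That water never rehydrates anyone, and counting it can put the wrong drink first.

Consider a case from protein work.

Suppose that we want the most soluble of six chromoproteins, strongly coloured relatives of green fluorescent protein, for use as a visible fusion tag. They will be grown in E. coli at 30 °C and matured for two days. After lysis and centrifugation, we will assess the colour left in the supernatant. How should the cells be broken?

Solubility is here defined by what the centrifuge fails to remove, so anything else that stays up inflates it. The pellet corresponds to urine, and suspended aggregates to bowel water. A clumping protein could come first. The physiologist can collect the missing loss separately, whereas our simplest course is to avoid suspending the aggregates.

Fluorescent proteins can be bright while aggregated, and sonication can drive them into the supernatant, probably by reducing them to small particles. Results differ across laboratories, and the extension to chromoproteins needs testing.

Use the mild detergent B-PER at 4 mL per gram of cells, rocking for 15 minutes without sonication. Spin above 20,000 × g for 10 minutes and resuspend the pellet to equal volume. Because cloudy pellets distort absorbance, measure the fraction extracted by SDS-PAGE. To test for the bias, sonicate half of each culture, including soluble mEGFP. That control should extract fully both ways, and any chromoprotein that extracts well only after sonication should be suspected of aggregating.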